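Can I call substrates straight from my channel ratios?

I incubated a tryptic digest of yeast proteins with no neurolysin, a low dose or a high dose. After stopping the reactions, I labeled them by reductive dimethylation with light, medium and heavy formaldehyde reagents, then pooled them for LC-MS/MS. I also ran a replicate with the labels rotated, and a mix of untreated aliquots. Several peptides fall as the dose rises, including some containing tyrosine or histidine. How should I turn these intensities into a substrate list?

Most people would begin by dividing each enzyme channel by the control and reading a dose-dependent drop as cleavage. That is the right approach for your data.

The reading becomes unsafe with TMAB-NHS tags, whose impurities can iodinate Tyr and His and cyanylate Cys unevenly between channels. With those reagents, you would search for the side products and, by default, exclude all peptides containing those residues. You labeled by dimethylation, so that source of impurities never entered your tubes. Keep those peptides, since discarding them could cost about half your library for no reason.

1. Search with your three dimethyl labels on N-termini and Lys, plus variable Met oxidation. Allow nontryptic ends so that cleavage products can be identified.

2. Verify the assignments. The spacing between peaks should fit the number of labeled amines, the charge should be plausible for the sequence, and b or y ions should explain most strong fragments.

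3. Integrate each channel over its whole elution peak, because deuterium can shift retention slightly. Use the untreated mix to confirm even mixing and see how much ordinary scatter to expect.

4. Compute cleavage as 1 − enzyme intensity / control intensity for every well-measured peptide. Reasonable working cutoffs at the high dose are 60% or more for a good substrate and 20–60% for a weak one. The low dose should fit the same trend.

5. List peptides that increase separately, and see whether they match pieces of the ones that decline. These are your candidate products.

6. Confirm that each call follows the neurolysin dose in your rotated replicate.

Peptides containing tyrosine or histidine that pass these routine checks belong on the substrate list, and you can use them along with the others when describing the enzyme's preferences.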